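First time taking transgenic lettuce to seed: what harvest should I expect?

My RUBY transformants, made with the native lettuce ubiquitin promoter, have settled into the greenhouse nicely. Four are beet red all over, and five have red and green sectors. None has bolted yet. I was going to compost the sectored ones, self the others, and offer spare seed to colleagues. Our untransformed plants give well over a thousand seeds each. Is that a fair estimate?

Best answer: Don't promise any packets yet. Each of those solid red plants may give you fifty selfed seeds at best, and some may give none. Strong RUBY expression appears to make lettuce male sterile, even when the plant thrives and its pollen is a normal yellow.

The most useful thing you can do today is line up untransformed pollen donors. Keep any you have of similar age and sow more at intervals. Beginning with the very first red plant's flowers, rub wild-type pollen over the stigmas and tie a thread around each treated head. Pick those about a fortnight later, and store them apart from the heads that selfed. Think in dozens of progeny per line.

Rescue the sectored plants from the compost as well. They normally produce seed, and some of their offspring can be fully red.

This advice comes from a small evidence base, so count your own filled seed before making plans. If you only need a visible marker next time, Arabidopsis ubiquitin 10 with the pea RBCS terminator gives paler plants that usually self.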